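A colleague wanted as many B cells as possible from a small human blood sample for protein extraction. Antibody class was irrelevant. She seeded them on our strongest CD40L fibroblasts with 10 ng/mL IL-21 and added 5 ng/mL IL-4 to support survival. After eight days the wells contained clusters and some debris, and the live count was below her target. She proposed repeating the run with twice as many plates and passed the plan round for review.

Remove the IL-4 before doubling anything. Despite its reputation as a survival factor, it can lower viability in cultures driven by CD40L and IL-21, even at a fifth of her dose. Strongly expressing feeders aggravate this, and sustained exposure may cost around half the harvest. She needs no IgE, so she has no reason to accept that loss.

The repeat should use 10 ng/mL IL-21 as its only cytokine. She can keep her feeders, since high expression should not harm viability once IL-4 is gone. BAFF or extra IL-21 is unlikely to add much over eight days.

The effect has not been well mapped across donors or feeder lines, so a check plate is worthwhile. She should run strong and weak feeders at two densities, each with and without IL-4, in randomised replicates from several donors. On day 8, she should compare absolute live counts and viability between feeders separately for each cytokine condition. Merely trying a lower IL-4 dose could mislead her, because both doses may carry the penalty.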